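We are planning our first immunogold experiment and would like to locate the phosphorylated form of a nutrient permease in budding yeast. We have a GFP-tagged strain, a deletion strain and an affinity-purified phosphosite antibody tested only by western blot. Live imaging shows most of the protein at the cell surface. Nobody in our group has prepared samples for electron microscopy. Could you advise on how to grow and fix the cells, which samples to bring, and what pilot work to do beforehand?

I'd use Tokuyasu cryosections, which usually preserve epitopes and membranes well. Involve an EM facility before growing anything. High-pressure freezing with freeze substitution into Lowicryl is the alternative if phosphorylation changes rapidly or morphology is poor.

Grow 10 to 20 OD units per sample to an OD600 of about 0.5 in medium that favours phosphorylation. Add double-strength fixative directly to the culture, because washing can trigger dephosphorylation and endocytosis. Start with final concentrations of 2% formaldehyde and 0.2% glutaraldehyde in PHEM buffer, replace after 15 minutes, and continue for two hours at room temperature. Ask about periodate treatment to help infiltration through the wall.

Bring these samples:

- The GFP strain allows anti-GFP labelling of total permease.
- Untagged wild type controls for anti-GFP background and tag effects.
- The deletion strain reveals off-target labelling.
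- An alanine site mutant or low-phosphorylation culture tests phosphospecificity.

Beforehand, confirm phosphorylation by western, then try immunofluorescence with and without glutaraldehyde, including deletion and lambda phosphatase controls. Blot performance doesn't guarantee binding after fixation, so bring cells fixed in 4% formaldehyde alone too.

An unstained surface needn't mean antibody failure, since the phosphorylated form may be a small, transient pool elsewhere. If the pilot is blank, try trapping internalized permease, for example in a vps4 mutant, with matching negative controls. An aspartate site mutant, whose epitope phosphatases cannot erase, can provide a positive control for detection, but only if your antibody recognizes it on a blot.

On grids, establish anti-GFP first, then titrate the phospho antibody at roughly 1 to 20 µg/ml with 10 nm gold and a no-primary control. Score surface and internal membranes separately. Block with BSA, since milk contains phosphoproteins. If phospho labelling fails, combine anti-GFP localization with phospho blots of membrane fractions.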